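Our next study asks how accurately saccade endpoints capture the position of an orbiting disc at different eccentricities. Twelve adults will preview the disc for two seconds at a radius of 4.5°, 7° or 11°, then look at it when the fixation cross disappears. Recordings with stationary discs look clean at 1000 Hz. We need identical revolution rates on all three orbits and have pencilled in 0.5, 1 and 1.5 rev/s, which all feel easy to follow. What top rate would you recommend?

Stop at about 0.29 rev/s. Even easily followed discs draw saccades that land inside the orbit, and at 1.5 rev/s on your outer ring you should expect them to fall roughly 40% short.

The shortfall seems to depend mainly on linear speed. Keeping amplitude at 85% of radius allows about 20°/s, so f_max = 20/(2πR). Because your rates must match, the 11° orbit governs all three.

This scaling is not firmly established. Pilot 0, 0.15, 0.3 and 0.45 rev/s without rejecting short saccades, and move the ceiling to where amplitude crosses 85%.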